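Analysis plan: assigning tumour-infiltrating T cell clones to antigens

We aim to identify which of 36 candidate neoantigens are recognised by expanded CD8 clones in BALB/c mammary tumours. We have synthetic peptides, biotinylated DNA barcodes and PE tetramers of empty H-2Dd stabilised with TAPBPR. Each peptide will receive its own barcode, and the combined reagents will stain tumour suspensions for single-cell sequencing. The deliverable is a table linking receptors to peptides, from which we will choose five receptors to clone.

Every assignment assumes that a barcode still identifies the peptide on its tetramer. We will therefore establish that TAPBPR has left each reagent before pooling.

A one-hour incubation would not secure this. TAPBPR widens the groove, and even high-affinity peptides load slowly onto chaperoned H-2Dd. Washing removes only the chaperone already released. Expect such reagents to need roughly two and a half times as much tetramer for half-maximal staining, which could hide weakly staining clones. Residual TAPBPR also catalyses exchange and could move peptides between barcodes, leading us to clone the wrong receptors.

1. We will load each specificity separately, overnight at 4 °C, using a tenfold molar excess of peptide over MHC monomer. Extra peptide or warmth will not be accepted as a substitute for time.
2. We will attach the barcodes, then block with a tenfold molar excess of biotin for one hour at room temperature.
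3. Each reagent will be washed with about 1,000 volumes of PBS on its own 100 kDa spin filter.
4. We will run each retentate on SDS-PAGE beside a no-peptide control. Heavy chain, β2-microglobulin, streptavidin and PE should remain, but the TAPBPR band at 45–50 kDa must be absent. If it persists, we will extend loading, verify peptide binding, and repeat the wash and gel.
5. Only passing reagents will be pooled, kept at 4 °C and used within three weeks.
6. A known epitope prepared identically will be titrated on cognate T cells against refolded and irrelevant-peptide tetramers. Even complete loading may leave its EC50 two to three times the refolded value.

Evidence for the timing comes from a single peptide, so every candidate gets its own gel lane. We will link clones to barcodes that stand above the irrelevant-peptide background, and report candidates that failed the gel as untested.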